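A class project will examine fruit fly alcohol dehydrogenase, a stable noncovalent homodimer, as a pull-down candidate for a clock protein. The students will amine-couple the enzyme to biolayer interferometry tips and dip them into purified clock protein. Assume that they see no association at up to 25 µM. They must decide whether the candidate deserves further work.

1. Why is rejection premature?

In surface plasmon resonance, immobilized commercial glutathione S-transferase binds truncated prostacyclin synthase only following a brief pH pulse that halves its signal. The fly enzyme need not act the same way, but if it does, untreated tips will miss the interaction.

2. What should the students do next?

They should load the enzyme and an unrelated dimer sparsely on separate tips, aiming for one tether per dimer. They should then pulse both, return them to buffer, and confirm that half of each loading signal remains, adjusting and repeating otherwise. A tentative recipe is 10 mM glycine at pH 3 for 30–60 seconds. They should retest with 0.1–1 µM clock protein, increasing it if needed, and with an unrelated protein at the same concentrations.

3. Which outcome justifies continuing?

Only the enzyme and clock protein should gain concentration-dependent binding, since a similar gain in either control indicates stickiness. With that outcome, they should keep the candidate and seek confirmation using an unpulsed monomeric mutant whose folding they have checked.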